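When does a zero deserve to be believed?

Consider bacteria engineered to need a cell-wall nutrient. Mutants that escape this need are counted as colonies, but ordinary plates reveal fewer than plates with protective sucrose and magnesium. Fragile escapees probably rupture before they can be seen, so containment looks better than it is.

Consider also T cell receptors screened for their ability to make cells multiply on meeting a tumour. Some that fail still direct tumour killing perfectly well. The tumour possibly provides too little of the further encouragement that multiplication takes.

In each case, the zero may mean only that a later step failed.

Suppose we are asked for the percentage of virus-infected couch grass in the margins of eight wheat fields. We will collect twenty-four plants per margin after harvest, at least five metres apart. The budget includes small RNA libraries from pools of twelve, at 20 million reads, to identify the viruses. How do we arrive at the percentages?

Our libraries also rely on a later step. Colony growth and cell division have their counterpart in the plant's conversion of viral RNA to small RNAs. Counting from reads would understate infection, and could clear a margin that is full of virus.

Deep sequencing can miss a virus that RT-PCR finds in most plants of the pool. Weak silencing is a possible but untested explanation. Never use reads from a strongly positive pool to set another's detection limit. A second assay on the pools is also only a start, because a positive pool doesn't reveal how many members are infected.

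1. Store part of each plant's extract before pooling.
2. List candidate viruses from all libraries and previous local surveys, and check primers against the assembled sequences.
3. Test every pool for every candidate by RT-PCR, including sequencing negatives. Run controls and sequence the products.
4. Test all twelve plants in each RT-PCR-positive pool.
5. Report positives out of twenty-four for each margin, with a binomial interval.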